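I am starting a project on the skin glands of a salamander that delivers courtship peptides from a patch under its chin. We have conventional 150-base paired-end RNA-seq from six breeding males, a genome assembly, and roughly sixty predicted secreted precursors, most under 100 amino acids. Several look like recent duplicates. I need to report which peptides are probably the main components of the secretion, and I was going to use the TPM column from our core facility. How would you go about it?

I would base the report on coverage of each coding sequence (CDS). The facility's TPM most likely describes whole transcripts, and your coding regions are only a few hundred bases long. If a gene has a long 3′ untranslated region (UTR) with much deeper coverage, it can head the table while contributing little peptide.

Start by aligning the reads to your assembly with STAR or another splice-aware tool. Review the candidates' CDS boundaries by eye, as gene predictors handle small precursors poorly. Do not take the shortcut of quantifying against extracted CDSs, because yours are close to the fragment length.

Next, add up aligned bases in the coding exons alone, from start to stop. Where mates overlap, count those positions once. Share ambiguous reads fractionally, and treat duplicates that you cannot tell apart as one entry. For each male, calculate:

Depth = aligned CDS bases / CDS length.

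CDS-based TPM = 1,000,000 × depth / summed depths of all coding genes.

Sort by the average of the six males, and put the facility's values alongside. The two orders should broadly match where coverage is even.

Add a column for 3′ UTR depth divided by CDS depth. No standard limit exists, so use other transcripts of about the same size in that male as your baseline. If most are high, suspect degradation combined with poly(A) selection. If only one is, consider a faulty gene model, mismapping or a real peculiarity of that gene.

Before naming any main component, look at where its reads fall and make sure they span the mature peptide. Do the same for genes that rose or fell steeply. When the discrepancy comes from the UTR, report the coding-based position.

Finally, try to get mass spectrometry on some secretion. Nobody knows how common this imbalance is, the correction lacks formal validation, and peptides also differ in translation, processing and lifetime.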